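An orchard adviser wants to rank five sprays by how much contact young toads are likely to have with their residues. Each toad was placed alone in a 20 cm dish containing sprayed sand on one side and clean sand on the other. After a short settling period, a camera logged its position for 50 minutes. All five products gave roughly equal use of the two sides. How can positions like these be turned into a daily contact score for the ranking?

Start with what produces a position record. A newly released toad may sit still or explore, and only later choose somewhere to rest. With balanced starting positions, both sitting and indiscriminate exploration give an average near 50%, whatever the eventual preference.

Let E be the percentage of time on treated sand during the first hour, and L the percentage during the remaining 23. Ignoring time at the boundary,

Daily occupancy = (E + 23L) / 24.

If E is 50, daily occupancy can mathematically lie anywhere from about 2% to 98%. Extra frames or toads sharpen E without measuring L, so even a narrow confidence interval places no limit on later avoidance. The adviser's results are therefore inconclusive. By contrast, successive frames of a resting toad repeat the same information, so discarding most of them costs little. The procedure follows from this.

1. Film for about 24 hours, using infrared in darkness. Individuals differ widely, so aim for more than 16 per product.
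2. Score positions every 15 to 60 minutes throughout, bearing in mind that sparse scoring can miss borderline effects.
3. Discard positions in a central 2.5 cm strip. For each toad, calculate 100 × treated time / (treated time + clean time).
4. Compare these scores with 50% by Wilcoxon signed-rank tests, controlling the false discovery rate across the five sprays.
5. Confirm that toads visited both halves, and plot hourly and cumulative occupancy. Extend recording if the estimate still drifts. This check matters because the evidence comes from one species on sand, and the shortest adequate duration is unknown.
6. If continuous tracks are available, divide distance on each side by time there. Faster movement on treated sand fits reluctance to rest, without independently proving it.

Rank the full-day scores with their uncertainty, and label them as arena contact. Avoidance may be weaker on orchard soil and does not establish protection there.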